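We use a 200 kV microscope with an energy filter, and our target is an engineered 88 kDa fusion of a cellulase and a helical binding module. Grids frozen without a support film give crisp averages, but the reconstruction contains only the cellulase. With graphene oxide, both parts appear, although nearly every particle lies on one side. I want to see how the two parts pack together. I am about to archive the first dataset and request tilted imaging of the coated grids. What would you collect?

A reconstruction reports what most particles look like, at 200 kV as at any other voltage. Your first dataset may therefore include whole fusions, facing in directions that the coated grids lack. Search it before paying the signal cost of tilting.

Use the graphene oxide averages to learn how the binding module looks. Then reload every unsupported pick, rejects included, and take out the big cellulase-only classes. Classify what remains in 2D with more classes, varying the number until further rounds reveal no new whole views. Save even tiny classes if they show the module and secondary structure. Make this selection in 2D, since 3D classification may sort whole from partial molecules less cleanly.

If the recovered orientations fill the gaps, combine the intact particles from both preparations, remove duplicates and refine. The module should remain strong as directional resolution improves.

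Experience with this approach is narrow, so count how many intact particles you actually have. If there are none, or they add no angles, try a short 30–35° collection and assess the map before continuing.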